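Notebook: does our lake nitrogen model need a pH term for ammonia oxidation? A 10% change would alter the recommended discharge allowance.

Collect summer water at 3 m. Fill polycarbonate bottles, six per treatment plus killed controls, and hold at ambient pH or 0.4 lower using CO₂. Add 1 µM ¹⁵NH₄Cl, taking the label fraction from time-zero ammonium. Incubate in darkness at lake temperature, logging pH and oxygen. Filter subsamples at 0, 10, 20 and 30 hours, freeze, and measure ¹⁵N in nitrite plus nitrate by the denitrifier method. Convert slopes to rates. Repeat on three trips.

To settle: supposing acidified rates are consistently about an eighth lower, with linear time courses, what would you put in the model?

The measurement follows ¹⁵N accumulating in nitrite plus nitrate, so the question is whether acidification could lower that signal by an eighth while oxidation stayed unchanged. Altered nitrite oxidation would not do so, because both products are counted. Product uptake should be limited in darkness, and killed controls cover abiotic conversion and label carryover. Ammonium regeneration is harder to exclude. The calculation uses the label fraction at time zero, yet a living summer community keeps adding unlabeled ammonium. If acidification increases that supply, the oxidizers draw on a less enriched pool and make less labeled product at the same true rate.

Would linear time courses rule this out? Suppose the fraction held steady in controls and slid by a quarter over 30 hours in acidified bottles. Its average would be about an eighth lower, which is the entire effect. The three successive product increments would be roughly 96, 88 and 79% of the control's, and their running total would pass for a straight line. Repeating the trips could simply repeat that error.

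Unequal dilution is unproven, but it is a real risk when a 10% change alters the allowance. The model should not get a pH term on this evidence. Measure ammonium's ¹⁵N fraction at all four times in each treatment, correct the rates using the time average, and adopt a term only if the reduction persists.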